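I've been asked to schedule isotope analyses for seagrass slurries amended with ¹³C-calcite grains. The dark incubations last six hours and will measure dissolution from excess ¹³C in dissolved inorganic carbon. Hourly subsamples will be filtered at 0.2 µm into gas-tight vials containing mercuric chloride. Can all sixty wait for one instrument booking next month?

A month is long enough for an unfinished reaction to distort a result, and preservation can't be assumed. Even refrigerated eggs lose much of their metronidazole residue over that time, by a mechanism nobody has established.

In slurry work, the danger is that cells withstand the mercury and respire leftover labelled substrate, inflating ¹³CO₂. With labelled sugar, I'd need frozen partner aliquots to reject vials containing more label than the sugar loss allowed.

But that requires labelled food, and my label is a mineral. The grains stay on the filter, and the label that passes through is already inorganic. Any survivors would respire native organic matter at essentially natural abundance, which drops out when I calculate the excess ¹³C concentration.

I'll book the single session, store the sealed vials as usual, and run all sixty together.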